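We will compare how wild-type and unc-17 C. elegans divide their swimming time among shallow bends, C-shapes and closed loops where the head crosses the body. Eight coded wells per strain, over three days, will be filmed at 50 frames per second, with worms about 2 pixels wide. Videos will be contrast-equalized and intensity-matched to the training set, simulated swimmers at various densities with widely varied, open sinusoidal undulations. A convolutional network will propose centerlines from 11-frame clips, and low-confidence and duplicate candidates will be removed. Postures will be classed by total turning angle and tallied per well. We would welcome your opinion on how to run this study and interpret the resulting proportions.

If I imagine this study giving a wrong answer despite consistent wells and days, I end up at the confidence filter, because the tallies contain only the worms it retains. Could simulated worms simply look too different from real ones? At two pixels wide there is little texture to get wrong, and intensity matching should help, so I expect open postures to be tracked reasonably well.

Shape coverage worries me much more. The network has seen only open undulations, and crossings between different worms won't teach it a worm crossing itself. Loops will probably be discarded as low-confidence or fitted as open curves with too little turning. Since unc-17 mutants are coilers, they should lose the most frames. For illustration, if they loop 30% of the time and four-fifths of those frames vanish, I would measure about 8%.

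I therefore expect this pipeline to undercount loops, inflate the other classes and shrink the strain difference. I would retrain with tight curls, self-crossings and sustained coils, and increase magnification enough to resolve head contact. I would also count the worms in each well, report unresolved worm-frames as their own category, and hand-score random raw frames to measure recovery by posture and strain. Until then, the proportions describe detectable postures and cannot be read as time budgets.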